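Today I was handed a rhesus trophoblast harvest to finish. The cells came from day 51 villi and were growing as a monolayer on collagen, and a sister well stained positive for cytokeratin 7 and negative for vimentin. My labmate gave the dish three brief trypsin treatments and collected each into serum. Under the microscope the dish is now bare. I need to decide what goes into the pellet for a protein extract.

Would further rounds gain me anything? They matter when mild trypsin is working through pieces of villi, where the best trophoblasts may still be in the tissue after three digests and the early harvests can be impure. These cells were already an isolated, checked monolayer, and they have all come off. There is no tissue left to release a better population. I will combine the three tubes as usual, count the cells, wash away the serum with cold buffered saline and pellet them for extraction.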